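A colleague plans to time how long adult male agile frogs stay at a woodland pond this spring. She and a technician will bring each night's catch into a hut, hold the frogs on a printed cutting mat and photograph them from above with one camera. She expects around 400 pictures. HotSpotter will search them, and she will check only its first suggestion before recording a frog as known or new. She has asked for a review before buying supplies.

The photography needs changing, because this plan depends on the correct frog coming first. With careful, shaded pictures of frogs held dry, the true match falls lower roughly 5–20% of the time. Each such miss would turn a returning male into a newcomer and could shorten his recorded stay. Holding frogs underwater puts the true match first nearly every time.

Holding fixes the posture, which keeps leg markings comparable. Simply dropping frogs into a tub loses that benefit, and about one match in five misses first place. HotSpotter also matches skin shadows on dry frogs, even in shade, but not on submerged ones, which is likely why water helps. A patterned surface such as the mat might cause much of the dry disadvantage.

I recommend this routine, in which the first two steps matter most.

1. Replace the mat with a plain tray of shallow, clean water.
2. Have the technician hold each male by the ankles, back upwards, and submerge him briefly, easing his hind legs back into the same position every time.
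3. Take the picture. One workable approach is to rinse him beforehand, keep fingers clear of the markings, screen off direct light and shoot square to his back without flash.
4. Prepare the files consistently, for example by adjusting exposure for skin tone, turning them the same way and selecting the entire body and legs.
5. Query verified recaptures against about 400 images, with one true match present for each. Calculate the false rejection rate as 100 × true matches ranked worse than k / true pairs queried, for k = 1, 10 and 20. Inspect the shortest list that gives an acceptable rate.

On nights without the technician, she should photograph males loose in the water and inspect at least ten candidates, which recovers over 90% of matches. On all other nights, she should have them held underwater.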